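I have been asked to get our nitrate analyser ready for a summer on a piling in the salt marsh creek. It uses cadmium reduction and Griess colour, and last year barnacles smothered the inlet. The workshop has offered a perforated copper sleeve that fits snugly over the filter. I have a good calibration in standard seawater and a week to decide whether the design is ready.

That snug sleeve would leach copper into every sample. Marsh thiols and chloride probably stabilise it as Cu(I), which seems to destroy the diazonium intermediate before colour develops. I could lose 20–90% of the signal despite a perfect calibration in clean seawater.

I'll ask for a plastic sleeve and change polymer filters regularly. Before accepting any copper version, I'd run fresh creek water through both designs across the tide's salinities, with realistic standing times. I'd reject it if 100 × (copper/plastic − 1) fell below zero by more than replicate scatter.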